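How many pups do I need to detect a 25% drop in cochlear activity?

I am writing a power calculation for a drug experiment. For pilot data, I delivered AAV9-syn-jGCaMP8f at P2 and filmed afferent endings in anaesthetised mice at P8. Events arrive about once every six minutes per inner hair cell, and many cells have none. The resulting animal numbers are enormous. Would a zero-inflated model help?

Repeat the pilot in Snap25-GCaMP6s pups before calculating anything. Your injection probably produces too little indicator to reveal weak transients, even with a newer sensor, so many zeros may be detection failures. No zero-inflated model restores those events.

With transgenic labelling, expect roughly ten times your rate. Use that pilot's mean and between-animal variance to size the experiment, and run it in the same line. Virus suits gross effects such as abolished activity, whereas yours is modest. The expression explanation remains unconfirmed, so check whether your zeros cluster among the faintest endings.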